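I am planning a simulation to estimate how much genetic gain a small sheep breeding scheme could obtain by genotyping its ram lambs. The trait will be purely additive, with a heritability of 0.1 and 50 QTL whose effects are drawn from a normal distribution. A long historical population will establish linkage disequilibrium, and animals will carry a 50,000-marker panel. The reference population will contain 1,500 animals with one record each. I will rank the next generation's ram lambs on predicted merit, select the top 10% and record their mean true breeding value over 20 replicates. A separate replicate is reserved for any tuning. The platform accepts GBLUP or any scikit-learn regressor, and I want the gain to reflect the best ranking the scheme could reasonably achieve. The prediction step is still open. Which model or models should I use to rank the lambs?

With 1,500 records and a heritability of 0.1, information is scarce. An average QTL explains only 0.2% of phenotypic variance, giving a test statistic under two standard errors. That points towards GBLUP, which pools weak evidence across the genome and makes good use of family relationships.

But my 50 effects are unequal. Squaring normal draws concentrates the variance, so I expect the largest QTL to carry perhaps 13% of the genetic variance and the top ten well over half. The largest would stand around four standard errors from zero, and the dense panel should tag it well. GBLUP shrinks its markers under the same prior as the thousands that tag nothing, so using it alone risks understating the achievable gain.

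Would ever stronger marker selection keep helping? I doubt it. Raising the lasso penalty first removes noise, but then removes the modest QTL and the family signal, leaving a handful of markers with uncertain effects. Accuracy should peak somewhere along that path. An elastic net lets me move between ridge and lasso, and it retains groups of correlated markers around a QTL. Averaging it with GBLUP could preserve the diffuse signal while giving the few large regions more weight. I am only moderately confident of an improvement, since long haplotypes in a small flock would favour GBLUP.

The same argument should apply to any model that can concentrate on a few regions, so I need to ask what else does that. A random forest does, because its trees keep splitting on the markers with the strongest associations. It needs no dominance or epistasis to gain from this. Sampling the candidate markers spreads weight among linked ones, and averaging the trees damps the noise. With thousands of tiny QTL it would have little to find, but my largest should be detectable in 1,500 records. I therefore cannot assume that low heritability hands the win to GBLUP, and excluding the forest could cost me the best ranking.

I will make a tuned random forest a full contender alongside the elastic net, with GBLUP as the baseline. All settings will be chosen on the reserved replicate and fixed before the three models rank the same lambs in the other 20. I will report each mean gain and its paired difference from GBLUP, taking the best overall mean as the achievable figure.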